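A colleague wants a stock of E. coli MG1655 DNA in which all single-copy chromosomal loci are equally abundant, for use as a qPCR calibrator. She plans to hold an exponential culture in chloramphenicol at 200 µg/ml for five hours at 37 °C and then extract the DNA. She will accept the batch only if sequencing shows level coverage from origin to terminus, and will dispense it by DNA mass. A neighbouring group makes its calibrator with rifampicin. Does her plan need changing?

The choice between these antibiotics matters when the result is a number of chromosomes per cell. With division blocked by cephalexin, MG1655 can finish with about a quarter more chromosomes in chloramphenicol than in rifampicin, even when both histograms have sharp peaks. Laboratories do not all get the same result, so anyone counting origins should divide their own cultures between the drugs and compare the means before treating them as equivalent.

Her calibrator, however, is dispensed by mass, and nothing in its use refers to the number of cells it came from. A finished chromosome carries one copy of each single-copy locus. Whether a cell ends up with four such chromosomes or eight, the ratio between those loci is one.

What could spoil the stock is unfinished replication, which would leave sequences near the origin overrepresented. Her coverage check tests for exactly that, and a parallel rifampicin preparation would add nothing she needs. She should make the stock with chloramphenicol as planned and aliquot it once the coverage is level.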